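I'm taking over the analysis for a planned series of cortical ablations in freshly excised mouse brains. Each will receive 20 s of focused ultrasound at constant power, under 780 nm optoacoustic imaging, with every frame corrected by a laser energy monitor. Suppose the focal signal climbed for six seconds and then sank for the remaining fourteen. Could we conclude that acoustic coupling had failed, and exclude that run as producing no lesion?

A fading laser would be most people's first thought, but the energy correction takes care of that.

What I can't assume is that steady light at the source means steady light inside a sample that is being transformed. When a reading depends on both a material's state and the probe's access to it, declining access can look just like the treatment stopping.

The state here is temperature, which raises the signal. Access is the light reaching the focus, which probably drops once coagulation increases scattering. If I blamed coupling, I could throw out precisely the runs that made lesions and keep those that only warmed the cortex.

So the exclusion wouldn't be justified. At 780 nm, brain can show a focal downturn as it coagulates, with heating still under way, and end up with less gain than the tissue around it. Six seconds would be my probable onset, though that reading of the timing hasn't been independently verified.

I'll reference each voxel to its 10 s baseline median and average in ellipsoidal shells about 0.3 mm thick. Lost coupling should cut off heating throughout the focus at once, whereas a lesion should interrupt the inner curves while outer ones level off smoothly. I'll fit exponential heating curves up to switch-off and provisionally call shells lesioned if they rise, break off and give R² below 0.95. Since labs haven't all found the same behaviour, any such brain gets sectioned to check the call before I exclude it.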